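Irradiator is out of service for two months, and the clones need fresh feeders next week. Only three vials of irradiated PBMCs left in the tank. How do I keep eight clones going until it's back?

Use mitomycin C to arrest fresh feeders, and freeze any clones you don't need for the next two months. Most clones grow well on these feeders, and your three irradiated vials can stay in reserve.

1. This week, freeze two or three vials of every clone you can spare cells from, ideally at 2 to 5 million per vial. Check that one recovers before stopping a culture.

2. Pool PBMCs from two or three donors at 5 to 10 million per mL. Treat with 25 to 50 µg/mL mitomycin C for 30 minutes at 37 °C in the dark. Use freshly dissolved drug and handle it as a cytotoxic.

3. Wash at least three times in a large volume, changing tubes once. Carryover is the usual cause of failure because it arrests the clones too.

4. Restimulate as usual, or use 100,000 to 200,000 clone cells and a million feeders per well of a 24-well plate, with 1 µg/mL PHA-L and 100 IU/mL IL-2. Leave out EBV-transformed B cells if you can, since survivors will take over.

5. Keep a feeder-only well with PHA and IL-2 for two weeks. Growth there means incomplete arrest, so increase the dose or treatment time and return to frozen clone stocks.

If a nearby blood bank or animal facility can irradiate cells for you, that's better still, because your protocol stays unchanged. Ask now for your usual dose, typically 30 to 40 Gy for PBMCs, and do enough for four rounds in one trip. Freeze what you don't use that day, allowing about 50% extra for thawing losses.

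For a clone that dislikes mitomycin feeders, use a reserve vial. CD3/CD28 beads at about one per cell with IL-2 can also bridge a round, although some clones expand poorly on them. Many will tolerate three weeks between stimulations if fed with IL-2 and 5 ng/mL IL-15 twice weekly, so you may need only three rounds.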